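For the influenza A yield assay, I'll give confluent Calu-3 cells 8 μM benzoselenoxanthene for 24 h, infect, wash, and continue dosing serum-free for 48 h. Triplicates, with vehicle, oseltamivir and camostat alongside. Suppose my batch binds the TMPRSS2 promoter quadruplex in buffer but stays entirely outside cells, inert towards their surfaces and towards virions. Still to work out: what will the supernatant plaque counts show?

I'll follow the compound first. It goes into the medium and stays there, while the TMPRSS2 promoter is in the nucleus. Binding in buffer therefore has no opportunity to affect transcription, however long I pretreat. The cells keep making TMPRSS2, which cleaves the haemagglutinin of new virions, and infectious progeny accumulate in the supernatant as usual.

Could serum-free dosing change that by increasing the free compound? It might raise the extracellular concentration, but with no entry and no action on cell surfaces or virions, there is still nothing for it to act on.

Next I follow the supernatant onto the plaque plate, where some compound travels with it. To lower the counts, it would have to inhibit the virus or the indicator cells. It is inert towards virions and surfaces, and even a thousandfold dilution leaves only 8 nM, so I can dismiss carryover. Trypsin in the overlay could activate uncleaved virions and hide some of a protease inhibitor's effect, but reduced spread over 48 hours should still show for camostat at low multiplicity. My compound leaves no cleavage defect to hide.

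I expect the benzoselenoxanthene wells to give essentially the same plaque counts as vehicle, within ordinary assay scatter. Oseltamivir and camostat should lower the yield, assuming effective doses and a susceptible, TMPRSS2-dependent strain. That result would reflect this batch's failure to reach its target, and would leave open whether stabilising the quadruplex inside cells can restrict influenza.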